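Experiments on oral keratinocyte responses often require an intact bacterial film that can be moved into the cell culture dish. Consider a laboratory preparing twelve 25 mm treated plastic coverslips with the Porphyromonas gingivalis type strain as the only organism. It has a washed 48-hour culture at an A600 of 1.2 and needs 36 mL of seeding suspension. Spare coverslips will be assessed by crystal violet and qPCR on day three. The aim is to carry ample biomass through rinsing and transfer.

A crystal violet reading comes only from material that stays attached through feeding and rinsing. Suspended or loosely settled cells are largely discarded, so a crowded well need not give a strong signal. Indeed, seeding P. gingivalis at a seemingly prudent 0.1 to 0.3 can leave less biofilm than seeding at 0.01, and sometimes none.

The laboratory should therefore use 0.01 × 36 ÷ 1.2, or 0.3 mL, of stock. This is made up to 36 mL in brain heart infusion with hemin and menadione, pre-reduced for at least 48 hours. The coverslips spend 72 hours under anaerobic conditions and receive one gentle PBS rinse. About three-quarters of the medium is renewed daily, and no extra cells are needed to offset this.

Because the inverse relationship is a single laboratory's unquantified finding, it deserves a local check. Seed three independent cultures at 0.003, 0.01, 0.03, 0.1 and 0.3, and select by blank-subtracted staining, supported by qPCR. Whenever growth is visible but attachment is poor, dilution is the first adjustment to try.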